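Density separation is meant to show how much of a soil's carbon is held on minerals. The minerals sink through a heavy salt solution and are customarily rinsed afterwards. Rinsing carries off some of their carbon, however, so the pool is underestimated unless it is dried unwashed.

Harvesting adrenal tumour organoids has a comparable weakness. The cells are planted in a drop of gel, but some crawl out and grow beyond its edge. Lifting only the gel abandons them. Both routines sacrifice whichever part of the target does not stay with the bulk.

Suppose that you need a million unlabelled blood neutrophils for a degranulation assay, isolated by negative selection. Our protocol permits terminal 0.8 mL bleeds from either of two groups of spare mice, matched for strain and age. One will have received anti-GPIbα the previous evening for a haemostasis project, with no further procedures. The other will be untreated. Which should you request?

Selection likewise assumes that all the target stays together, so anything fastened to rejected material is at risk. The counterparts of the rinsed carbon and stray organoids are platelet-bearing neutrophils, which are frequent in untreated mice and probably go out with the magnetic waste. Choosing those donors is likely to cost more animals.

We cannot omit the separation or pool its fractions, so we prevent the attachment. Anti-GPIbα depletes platelets, and can roughly double or triple neutrophil yield, with no downstream effect reported. Request the treated group, but run a pilot because the evidence is modest.

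1. Confirm dosing at about 2 µg/g intravenously, and arrange isotype controls.
2. Handle the mice gently, and verify a platelet reduction above 90% using CD41.
3. Record blood volume, and count neutrophils before and after selection.
4. Compare CD62L, CD11b and resting degranulation between groups.
5. If recovery improves without activation, book about three donors per million cells, adjusting to your own yield.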